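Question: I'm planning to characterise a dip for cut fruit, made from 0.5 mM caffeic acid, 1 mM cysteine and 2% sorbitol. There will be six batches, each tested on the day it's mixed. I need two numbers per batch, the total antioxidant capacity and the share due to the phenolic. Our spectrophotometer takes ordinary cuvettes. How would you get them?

Best answer: Dividing a total into shares makes sense only when the contributions add. If components cooperate in producing the measured colour, subtracting one's solo reading hands all the joint signal to the other.

Try that with FRAP and you'll subtract almost nothing for cysteine, leaving a hugely exaggerated phenolic share of an exaggerated total. Your 2:1 ratio is enough to double some phenols' readings, and with caffeic acid it can give close to five times the sum. Thiol addition to quinones or redox cycling may be involved, but simple electron bookkeeping tends to undershoot this assay error.

Get both numbers from CUPRAC, which stays additive to roughly 5% with such compounds. Add 2 mL of diluted dip to a mixture of 1 mL each of 10 mM copper(II) chloride, 7.5 mM neocuproine in ethanol and 1 M ammonium acetate. The absorbance at 450 nm after half an hour gives your total.

For the phenolic share, pretreat a second aliquot with mercury(II) acetate at 5 moles per mole of cysteine. It's highly toxic, so arrange hazardous-waste collection first. Accept that second number if mercury doesn't move the blank and a masked standard mixture comes within about 10% of caffeic acid by itself.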